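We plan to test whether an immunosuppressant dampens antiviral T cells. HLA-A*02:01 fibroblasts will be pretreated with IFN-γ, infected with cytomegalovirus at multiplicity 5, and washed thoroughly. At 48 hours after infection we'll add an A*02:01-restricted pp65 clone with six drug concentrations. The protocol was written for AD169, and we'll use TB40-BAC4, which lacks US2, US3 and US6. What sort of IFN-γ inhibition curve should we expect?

Many would worry about pretreatment cytokine reaching the ELISA, but your washes deal with that.

I'm more concerned that your baseline is borrowed from a single long-cultured strain. Such stocks develop oddities that get mistaken for normal biology. The liver cancer line HepG2, for instance, has almost no RNA for the normally widespread enzyme NSD1, so a knockdown that changes nothing may simply have had nothing to remove.

Your drug may likewise have nothing to inhibit, although here the oddity is a surplus that you are leaving behind. AD169 delivers unusually plentiful pp65, which probably explains why that antigen seems to withstand the evasion protein US11. TB40-BAC4 still has US11. You could get a flat line and wrongly call the drug inactive.

With T cells first added at 48 hours, A*02:01-restricted pp65 recognition of TB40-BAC4 can be at background, despite IFN-γ and the three absent genes. Findings differ between laboratories, and engineered T cells in continuous co-culture can respond, so run a drug-free pilot. Include uninfected, peptide-loaded and AD169-infected targets, and read the TB40-BAC4 supernatants undiluted. Using one virus stock, change addition time, dose and effectors one at a time. Titrate the drug only where infected targets give clearly more release than uninfected ones.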